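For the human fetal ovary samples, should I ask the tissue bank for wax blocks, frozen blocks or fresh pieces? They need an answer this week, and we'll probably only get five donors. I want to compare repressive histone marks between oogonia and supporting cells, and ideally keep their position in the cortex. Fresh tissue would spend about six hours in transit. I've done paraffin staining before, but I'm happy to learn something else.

Ask for wax blocks, plus a small PFA-fixed frozen piece from each donor if possible. Wax best preserves cortical architecture, many histone methylation marks stain well after retrieval, and you already know the method. With only five donors, you also benefit from getting many sections from each and staining them all together.

Here is how I'd set it up:

1. Request prompt fixation at the bank in 10% neutral buffered formalin or 4% PFA for about 16 to 24 hours, avoiding Bouin's. Ask for the ovary to be oriented so sections run from surface to medulla.

2. Get the gestational age, delay before fixation, fixation time and block age for each donor. Keep the ages close if possible, since the proportion of meiotic germ cells rises through the second trimester. An H&E section helps you reject autolysed tissue.

3. Cut 4 to 5 µm sections onto charged slides shortly before staining. If the bank only supplies slides, ask for about 20 freshly cut serial sections per donor.

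4. Optimise on spare sections, comparing pH 6 citrate with pH 9 Tris-EDTA for 20 minutes. Put the histone mark in far red to reduce autofluorescence.

5. Co-stain with OCT4 for early germ cells, DDX4 for later ones, or FOXL2 for pregranulosa cells. DDX4 alone won't distinguish oogonia from oocytes, so check SYCP3 too.

6. Compare germ cells with neighbouring supporting cells in the same image, record their distance from the surface, and treat each donor as one replicate. Include a total H3 control, because the two cell types differ in chromatin compaction and antibody access.

7. In early mouse germ cells, routine fixation can make H3K9me3 and H4K20me3 look falsely absent while neighbours stain normally, and citrate retrieval alone may not help. Human oogonia may differ, so compare wax and frozen sections, each with and without post-fixation in 4% PFA for 30 minutes at 37°C.

Frozen blocks are the better choice if an essential antibody is unreliable in paraffin, as H3K9me3 can be, or if the available wax blocks sat in formalin for weeks. In that case, request PFA-fixed, sucrose-protected tissue in OCT. Fresh tissue is only worth the six-hour delay if you need live cells, sorting or nuclear spreads to confirm an apparent loss, and dissociation loses position. If the bank can spare it, have a small piece snap-frozen for later CUT&Tag.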